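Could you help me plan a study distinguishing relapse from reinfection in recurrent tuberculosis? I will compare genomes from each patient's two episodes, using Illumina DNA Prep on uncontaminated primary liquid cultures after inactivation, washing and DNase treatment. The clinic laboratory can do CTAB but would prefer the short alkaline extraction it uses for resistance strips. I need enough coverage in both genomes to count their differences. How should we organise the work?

Your classifications depend on mapped reads, and the clinic's preference is workable if its kit is GenoLyse. Add ethanol precipitation and bead clean-up, and expect mapping similar to CTAB, despite the alkali. Don't let anyone substitute heated Xpert buffer, which yields extracts that fail library preparation however much DNA they contain. A pncA PCR detects that problem but cannot assure coverage.

Because support is limited, first sequence a few cultures extracted both ways, including a low-yield one. Use GenoLyse for the patient pairs if mapping and depth per read equal or exceed CTAB's, and otherwise keep CTAB.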